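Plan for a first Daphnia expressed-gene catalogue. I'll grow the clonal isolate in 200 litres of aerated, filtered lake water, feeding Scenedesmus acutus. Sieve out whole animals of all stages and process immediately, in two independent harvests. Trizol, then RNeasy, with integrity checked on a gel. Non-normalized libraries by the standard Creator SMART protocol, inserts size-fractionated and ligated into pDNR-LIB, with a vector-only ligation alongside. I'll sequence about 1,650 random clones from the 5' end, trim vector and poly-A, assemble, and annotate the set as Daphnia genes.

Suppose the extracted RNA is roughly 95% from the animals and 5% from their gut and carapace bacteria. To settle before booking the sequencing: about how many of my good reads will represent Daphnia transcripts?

SMART library construction was designed for eukaryotic messenger RNA. It relies on a poly-A tail for oligo-dT priming, and template switching favours capped ends. Daphnia messages have both features.

Bacterial clones could be misannotated as Daphnia genes, but bacterial RNA is mostly ribosomal, and its messages lack that cap and carry only short, transient tails, if any. It enters mainly through occasional mispriming. Even to supply 5% of clones, it would have to be copied as efficiently as the animals' RNA, whereas a rough expectation is below 1%.

Scenedesmus in the gut does have polyadenylated messages and would be cloned. However, it would contribute only about in proportion to its RNA, and the stated composition leaves little room for it.

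Nearly all good reads, roughly 99%, should therefore represent Daphnia transcripts. If approximately 80–90% of the 1,650 clones yield usable insert sequence, that means about 1,300–1,500 Daphnia reads, with perhaps a handful to a dozen foreign ones that similarity searches can flag during annotation. They will assemble into considerably fewer genes, because abundant transcripts, including mitochondrial ones, recur in non-normalized libraries. The sequencing can be booked as planned.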